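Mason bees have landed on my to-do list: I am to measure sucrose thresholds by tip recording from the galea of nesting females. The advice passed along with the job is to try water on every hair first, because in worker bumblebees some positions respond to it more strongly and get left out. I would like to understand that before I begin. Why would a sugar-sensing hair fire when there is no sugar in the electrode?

The cause is unsettled: either a water-sensitive neuron or the sugar neuron itself could be firing. The effect is clear, though. In worker bumblebees, galeal A-type sensilla 4–6 fire more to water than 1–3, and in practice sorting cannot tell those spikes from the sugar neuron's. Some sugars shut that firing down, so I cannot trust subtraction. Under either explanation, quieter hairs leave less to confuse me.

I cannot assume mason bees share that layout. I will map water responses in a few females, keep all the quiet positions, and test each sucrose concentration against water there.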